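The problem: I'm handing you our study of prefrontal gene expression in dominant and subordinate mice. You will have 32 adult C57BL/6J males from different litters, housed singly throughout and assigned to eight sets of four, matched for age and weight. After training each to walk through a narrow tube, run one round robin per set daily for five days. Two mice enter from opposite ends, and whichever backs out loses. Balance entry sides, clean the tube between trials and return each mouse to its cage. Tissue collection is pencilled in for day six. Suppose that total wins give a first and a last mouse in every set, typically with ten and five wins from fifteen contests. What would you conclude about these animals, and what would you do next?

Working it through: Each mouse leaves a cage where it lives alone, meets three others briefly in a tube, and returns to isolation. It therefore brings no established relationship with its opponents to the test. Repeated contests could still create stable winners and losers, or expose lasting differences in persistence, so single housing alone does not settle the matter. The scores have to show whether that happened.

Each set produces thirty contests, with fifteen per mouse. A perfectly stable linear order would give totals of fifteen, ten, five and zero. If every contest were a coin toss, each mouse would average seven and a half wins, with a standard deviation of about 1.9. The next step sorts four such totals and keeps the extremes, which are expected to lie a little over two wins either side of the mean. Chance alone thus gives a first mouse with about ten wins and a last mouse with about five, just as observed.

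Size, entry side and residual odour are poor explanations, given the matching, balancing and cleaning, and there is no excess spread for them to explain. Seeing similar totals in eight sets adds no support either, since sorting would produce them in every set.

Carried into the dissection, these labels could divide the brains into two essentially random groups. A null expression result would say little about dominance, while any differences could reflect noise or the most recent wins and losses.

One possibility survives, which is that an order emerged late and was diluted by early random contests. The existing records can address this by showing whether the same member of each pair kept winning on the final days, more often than coin tosses would allow across all eight sets.

It is quite clear that these totals do not establish dominant and subordinate animals, although weak or emerging differences remain possible. Cancel the day-six collection and examine the daily pairwise outcomes. Then fix provisional ranks and continue testing for several days, collecting tissue only from sets in which those ranks reliably predict the new contests.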